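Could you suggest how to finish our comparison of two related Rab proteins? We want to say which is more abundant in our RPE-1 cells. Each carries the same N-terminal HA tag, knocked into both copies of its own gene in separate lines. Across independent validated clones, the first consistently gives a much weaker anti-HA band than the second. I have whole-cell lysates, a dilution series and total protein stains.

Quantify the blots as usual and report that the first protein is less abundant in these cells. Use dilutions within the linear range, divide HA signal by total protein, and give the ratio between the proteins with its uncertainty across clones.

A gap like this needs checking in a second vector when the proteins come from transfected plasmids, because one backbone can limit related coding sequences very unequally. Your tags sit in the native genes, whose promoters and untranslated regions are part of the biology you are measuring. No expression vector is involved, so go ahead.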